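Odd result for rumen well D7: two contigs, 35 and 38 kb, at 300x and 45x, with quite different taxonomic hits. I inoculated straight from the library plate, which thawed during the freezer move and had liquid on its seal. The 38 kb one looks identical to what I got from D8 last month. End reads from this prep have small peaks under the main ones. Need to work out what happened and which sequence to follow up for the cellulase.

D7 most likely picked up the D8 clone when the plate thawed. Two fosmid-sized contigs at unequal depths, mixed end reads and a match to the neighboring well all fit. The 35 kb contig is probably the original D7 insert, but abundance doesn't tell you which clone makes the cellulase.

Streak D7 on LB with 12.5 µg/mL chloramphenicol, preferably from a replica that never thawed. Test about 24 colonies by PCR with a primer pair specific to each contig, and patch them onto CMC plates with your usual induction. Include D8 and an empty-vector control, and keep a master plate before staining with Congo red. Follow the insert that tracks with the halos, confirming it with clean end reads. If only D8 types are active, your hit was carryover. If none are, retest more colonies in the original assay.

Meanwhile, align the 38 kb contig to D8 to confirm identity, and run both contigs through dbCAN for candidates such as GH5 or GH9. If the 35 kb clone proves active, its existing assembly should be all you need.

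Make a fresh stock from the purified colony, and streak out any other hits from that plate. Next time it thaws, spin it down before lifting the seal.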